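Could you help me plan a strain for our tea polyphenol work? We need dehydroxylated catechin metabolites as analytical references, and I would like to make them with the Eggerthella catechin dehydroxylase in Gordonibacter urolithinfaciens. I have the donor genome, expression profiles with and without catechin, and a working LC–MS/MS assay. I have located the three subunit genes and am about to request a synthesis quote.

Get the quote for the whole cluster, because this enzyme needs its accessory genes in Gordonibacter. Include the regulators and every catechin-induced neighbor, however irrelevant its name sounds. If it sits in a tandem array, add the shared accessory block at the end, even if uninduced. Use this cluster's own set, since sets may not be interchangeable. Choosing by predicted function is unreliable: the dopamine enzyme requires five accessory genes, among them a hypothetical and a helicase-domain gene. Your enzyme's individual requirements are less certain, so establish product formation before removing anything.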